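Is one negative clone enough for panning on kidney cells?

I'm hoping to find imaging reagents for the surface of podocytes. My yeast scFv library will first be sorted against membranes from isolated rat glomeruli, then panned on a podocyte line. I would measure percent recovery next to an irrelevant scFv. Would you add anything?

Yes, add decellularized podocyte matrix. Lamprey libraries selected on brain microvessel membranes can initially prefer matrix roughly threefold, which your control would miss. Whether kidney scFv pools do likewise is unknown.

Test equal aliquots of pool and irrelevant scFv on matrix, cells and blocked empty wells, in triplicate. If only cells exceed both controls, and matrix still stains after washing, pan directly. Otherwise I'd subtract, even though the added benefit is unproven. Starting in round one, precede every panning with two hours on matrix at 4°C, carry the unbound yeast forward, and compare the two recoveries.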